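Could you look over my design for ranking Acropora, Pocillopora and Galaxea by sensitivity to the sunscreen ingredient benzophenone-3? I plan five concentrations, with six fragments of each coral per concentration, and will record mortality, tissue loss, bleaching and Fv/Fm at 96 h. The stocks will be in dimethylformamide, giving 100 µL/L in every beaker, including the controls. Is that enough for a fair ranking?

Every beaker contains dimethylformamide (DMF), so nothing in your design can reveal a response to it. DMF makes adult Montipora digitata, in one clone at any rate, expel mesenterial filaments, probably starting below your dose. Your four endpoints show no detectable change in that coral over 96 h even at 15 times your dose. Your corals may or may not behave alike, so each needs its own check.

The best fix is to drop the carrier. Stir benzophenone-3 into seawater at 12 mg/L for at least 48 h at 26.5 ± 1.5 °C, let it settle for an hour or more, and dilute from the central 80%. Renew at 48 h and analyse both fresh and aged water. Solubility will set your highest exposure.

Should you have to retain DMF, lower it, match it across treatments and add plain seawater controls for each coral. At 96 h, mark filament ejection present or absent under a stereomicroscope in six fragments per group.

Since this compound can be dosed directly, I would run all three corals without DMF and rank them on measured concentrations.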